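When is it safe to call something eliminated? In neutrophil recordings, replacing chloride with gluconate supposedly removes anion current. However, the channels conduct gluconate about a sixth as readily, and conventional recording itself opens them, so the leftover flow inflates the small currents under study.

Deleting the gene for the kidney transporter LAT4 seems more final. Yet long-lived tubule cells keep their existing protein for weeks, and mice tested early can make the transporter look dispensable. In each case, performing the removal is confused with achieving it.

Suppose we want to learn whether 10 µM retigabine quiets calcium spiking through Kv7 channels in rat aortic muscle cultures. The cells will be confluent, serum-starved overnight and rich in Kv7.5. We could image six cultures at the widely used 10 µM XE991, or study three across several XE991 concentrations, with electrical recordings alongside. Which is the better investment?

The first design never measures what its intervention leaves working, so any surviving function would be attributed elsewhere. Unblocked Kv7 channels are the counterpart of lingering LAT4, and retigabine opens them further, much as recording opens the neutrophil's channels. Spiking could stop through Kv7 while appearing to bypass it.

Choose the second design. Kv7.5-containing channels can retain about half their current in 10 µM XE991, and retigabine can take them above baseline, while Kv7.4 stays mostly blocked. Because published experience is mixed, measure current in vehicle, blocker and both drugs at each concentration. Record voltage with calcium, looking for repolarization that diminishes with stronger block. Suspect another target if the quieting persists when measured block is nearly total.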